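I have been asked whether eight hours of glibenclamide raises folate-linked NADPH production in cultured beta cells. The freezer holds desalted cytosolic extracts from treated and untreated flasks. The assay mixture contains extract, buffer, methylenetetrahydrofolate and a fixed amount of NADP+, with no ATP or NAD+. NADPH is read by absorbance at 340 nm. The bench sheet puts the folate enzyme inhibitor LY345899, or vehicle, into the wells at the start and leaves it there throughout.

Does it matter that the inhibitor is present from the outset? It can matter when living cells receive methotrexate throughout a long stress. That exposure may inhibit NAD kinase and stop the NADP+ pool from growing, which would hide the folate contribution. In that setting I would reserve the drug for the final hour.

These cells, however, finished adapting before they met any inhibitor. I also supply the NADP+ myself, and without ATP or NAD+ the kinase cannot make more. There is no pool expansion to prevent, so I will follow the sheet as written.

I will match protein across wells, include blanks without folate substrate, and take the initial linear slope at 340 nm. After blank correction, the vehicle rate minus the LY345899 rate gives the inhibitor-sensitive activity. I will express that per milligram of protein and compare treated with untreated extracts across independent cultures. My report will describe it as enzyme capacity, since an extract cannot establish flux in an intact cell.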